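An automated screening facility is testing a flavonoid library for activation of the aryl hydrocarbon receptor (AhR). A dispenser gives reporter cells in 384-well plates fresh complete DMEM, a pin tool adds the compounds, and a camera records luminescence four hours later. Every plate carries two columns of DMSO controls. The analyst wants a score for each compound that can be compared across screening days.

The light from a well has three sources: basal expression B, activation by the fluid M, and activation by the compound S. Assuming roughly additive contributions below saturation, controls give B + M, and so

fold induction = (B + M + S)/(B + M) = 1 + S/(B + M).

In DMEM, even after dark storage, M can reach a few hundred times B. Suppose S = 20B. Induction is then 21-fold when M is zero, but only about 1.1-fold when M = 200B. Including 10% fetal bovine serum unpredictably removes from a third to nearly all of the background, so the denominator wanders between days. Subtraction cannot remove its noise or restore responses lost to saturation.

We must therefore reduce M physically. Rinse gently, expose for four hours at 37°C in calcium- and magnesium-free phosphate-buffered saline, check attachment and viability, and divide by solvent-matched controls in that saline.

Because S also depends on the fluid, retest hits in pure adult human serum, where their order may reverse. The size of M is thinly documented, so estimate it over several days from how far 10 µM CH-223191, an AhR antagonist, lowers controls in each fluid.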